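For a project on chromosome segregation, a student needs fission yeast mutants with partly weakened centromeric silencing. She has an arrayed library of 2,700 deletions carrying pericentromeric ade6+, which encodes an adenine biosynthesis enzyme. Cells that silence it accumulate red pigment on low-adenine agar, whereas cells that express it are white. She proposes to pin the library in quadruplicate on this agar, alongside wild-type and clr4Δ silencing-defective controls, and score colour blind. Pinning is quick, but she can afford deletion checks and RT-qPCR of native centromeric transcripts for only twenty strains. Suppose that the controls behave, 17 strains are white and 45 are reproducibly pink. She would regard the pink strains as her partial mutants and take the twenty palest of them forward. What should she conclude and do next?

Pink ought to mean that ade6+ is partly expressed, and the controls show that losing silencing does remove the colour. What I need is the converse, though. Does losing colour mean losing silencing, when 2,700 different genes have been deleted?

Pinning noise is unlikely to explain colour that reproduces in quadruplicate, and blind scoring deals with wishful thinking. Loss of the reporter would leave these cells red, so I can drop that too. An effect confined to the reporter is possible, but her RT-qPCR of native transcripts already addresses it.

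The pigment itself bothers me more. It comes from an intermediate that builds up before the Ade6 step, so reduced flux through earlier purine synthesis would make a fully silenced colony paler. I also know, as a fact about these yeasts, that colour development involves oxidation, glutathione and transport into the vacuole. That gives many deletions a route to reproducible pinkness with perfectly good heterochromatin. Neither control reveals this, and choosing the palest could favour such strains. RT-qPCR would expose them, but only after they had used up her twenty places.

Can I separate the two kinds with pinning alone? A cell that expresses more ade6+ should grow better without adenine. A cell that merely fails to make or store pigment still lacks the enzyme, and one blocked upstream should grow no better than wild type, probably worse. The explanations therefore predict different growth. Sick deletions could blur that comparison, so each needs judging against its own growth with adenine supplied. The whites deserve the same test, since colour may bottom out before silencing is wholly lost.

What about the strains she scored as red? I have just argued that pigment depends on much besides Ade6, so I can hardly trust it to exclude strains either. A slight fading is easy to overlook among 2,700 colonies of differing size and shade, while a little extra enzyme could make a visible difference when growth depends on it. Retesting only the pale ones would risk losing the weak mutants she is looking for. Her limit is twenty molecular assays, and more pinning uses none of them.

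So I would conclude that the 45 pinks are not yet partial mutants, and I expect a good share to be unrelated to silencing, although I cannot put a number on it. She should pin all 2,700 deletions again, with both controls, on minimal agar lacking adenine, and use a supplemented copy to allow for general sickness. The shortlist should come from growth alone. Strains that reproducibly fall between wild type and clr4Δ get the places, up to twenty, even if they looked red, and a pink strain that grows like wild type gets none. The deletion checks and RT-qPCR will then show which of them have partly lost silencing at the native repeats.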